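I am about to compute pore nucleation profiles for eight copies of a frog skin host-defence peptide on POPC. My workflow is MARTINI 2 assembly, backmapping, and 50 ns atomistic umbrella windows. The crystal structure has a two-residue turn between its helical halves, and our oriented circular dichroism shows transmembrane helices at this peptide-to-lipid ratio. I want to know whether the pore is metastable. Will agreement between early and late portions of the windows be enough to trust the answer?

No, because both portions can share the same trapped conformations. What matters most is the secondary structure you give MARTINI. With your spectra, set every residue to helix, including those two.

Leaving them as a turn strips out helical dihedral restraints, so peptides can enter the defect bent into a U. Straightening may require microseconds, and 50 ns will rarely undo it. These peptides hold the pore open less well, which can raise its free energy by tens of kJ/mol and remove the metastable minimum. Your unrestrained atomistic peptides can still develop a natural kink.

Allow 5 µs for peptides to line the initial defect, widen it gradually, and equilibrate every window for 500 ns before backmapping. Record spanning and U-shaped counts before and after that conversion, and watch for tilts to settle. Prepare three replicas from scratch, plus POPC alone.

This advice derives from one peptide and force-field pairing, and others have had mixed results. Test it with a separately reported hinged preparation if you can, without assuming that the lower curve is correct.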